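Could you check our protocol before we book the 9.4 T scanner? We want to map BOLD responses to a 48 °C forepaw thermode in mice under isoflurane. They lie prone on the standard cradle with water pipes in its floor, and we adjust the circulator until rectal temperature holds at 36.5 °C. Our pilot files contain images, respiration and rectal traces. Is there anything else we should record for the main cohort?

Yes, record the temperature under the mouse, especially over the pipes. The floor must make up the whole animal's heat deficit through a small patch of skin. A conventional cradle can therefore run at 44–47 °C there, despite a normal core and a back near 35 °C. That exceeds the 40–42 °C at which heat nociceptors begin firing, and it may rival your stimulus.

First, calibrate thin fiber-optic probes inside the magnet, where some read several degrees low. With a mouse stable in the bore, measure the interface over the pipes, at mid-trunk and at the front, plus the back, scalp and air. Keep the readings separate.

If any contact is above about 39 °C, reduce heat loss. Ideally, suspend the mouse on a grid in a chamber with independently heated floor and shell, with air near 36 °C. Confirm that rectum, back and belly stay within about 0.5 °C of target, and measure what the thermode actually delivers to the paw.

Background noxious heat may suppress forepaw responses, but removing it has not been shown to enlarge BOLD signals.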